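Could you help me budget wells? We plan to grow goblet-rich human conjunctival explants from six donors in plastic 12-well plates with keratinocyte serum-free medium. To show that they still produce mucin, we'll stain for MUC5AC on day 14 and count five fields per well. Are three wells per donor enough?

Before counting replicates, notice that a single reading of content is standing in for synthesis. Content also depends on clearance. T cells that rapidly destroy newly labelled mitochondrial protein, for instance, seem to make less of it. Your cells may instead hang on to old mucin, so extra stained wells would only make a false pass more precise.

These outgrowths can remain positive, and keep secreting, when MUC5AC mRNA is no longer detectable and little full-size protein survives. Budget for a time course. Reserve fresh epithelium from each donor for day-0 RNA and protein. For each of days 7 and 14, allow sister wells for RT-qPCR, for blotting MUC5AC around 500 kDa and above, and for assaying stored and secreted mucin. Set replicate numbers from pilot variation between those sisters.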